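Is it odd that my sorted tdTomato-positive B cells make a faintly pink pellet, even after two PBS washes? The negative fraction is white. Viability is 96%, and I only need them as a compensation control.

No, that's normal. tdTomato absorbs green light strongly, and cells expressing plenty of it can look pink in ordinary room light once they're packed together. The protein is inside the cells, so washing won't remove the color. With a white negative pellet and 96% viability, you can go ahead and use them.

For compensation, just check these points:

- The cells should carry only tdTomato. If you sorted them with fluorescent antibodies or a viability dye that remains on them, use unstained cells from a reporter mouse instead. Those don't need sorting, provided you can record a few thousand positive events.
- The positives should be on scale and at least as bright as those in your samples. Check this before recording the other controls, since tdTomato can be very bright.
- Your negative fraction makes a good autofluorescence match if it is also B cells, so mix some back in to get both peaks in one tube.

Keep them cold and dark until you run them, and if your samples will be fixed, fix the control the same way.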